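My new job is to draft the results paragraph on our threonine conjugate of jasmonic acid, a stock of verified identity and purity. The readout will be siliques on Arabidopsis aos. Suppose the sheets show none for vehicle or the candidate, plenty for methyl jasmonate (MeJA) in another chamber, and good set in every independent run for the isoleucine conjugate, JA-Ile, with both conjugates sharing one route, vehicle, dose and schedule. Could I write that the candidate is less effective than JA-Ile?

I need to think about when sterile plants would mislead me. That happens when the assay cannot register even an active conjugate. Sprayed homemade JA-Ile, the active hormone, essentially fails to rescue aos despite being present in the flowers along with its metabolites, while MeJA rescues reliably. If MeJA were our only successful treatment, I would have to call the candidate's result inconclusive.

Is that my position? On these sheets it would not be. JA-Ile would be restoring fertility run after run, delivered exactly as the candidate is. That is direct evidence that our setup detects an active conjugate. With MeJA in another chamber and the vehicle plants sterile, I would have no reason to credit stray vapor, and the candidate stock is verified.

So the ordinary comparison holds, and I need no extra control or new delivery route. I'll give the treatment details, put the silique counts side by side, and state that the threonine conjugate is less effective than JA-Ile at restoring aos fertility under these conditions.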